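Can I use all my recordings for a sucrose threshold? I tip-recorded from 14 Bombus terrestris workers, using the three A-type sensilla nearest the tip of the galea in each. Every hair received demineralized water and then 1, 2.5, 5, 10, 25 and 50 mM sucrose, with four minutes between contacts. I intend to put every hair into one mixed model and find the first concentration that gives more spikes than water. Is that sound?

**Best answer:** Yes, use them all and compare with water as planned.

That comparison runs into trouble when a dataset includes hairs 4–6, counted from the tip. Those hairs fire more to plain water, with spikes that cannot be sorted from the main sugar neuron's. Dissolved sugars can suppress this firing, so the blank overstates the background present during a sugar contact. You recorded only the three hairs nearest the tip, which are the quiet ones, so you have nothing to drop or specially correct.

The analysis goes as follows:

1. Find the contact artifact in each trace, and count spikes from 0.1 to 1.1 seconds after it. Your four-minute rests meet the three-minute minimum.
2. Identify the main neuron by timing, since spike shape is unreliable. Keep its isolated spikes and its bursts, which have intervals of 5–10 ms. Where two spikes fall less than 2.5 ms apart, one belongs to another neuron, so leave that extra spike out.
3. Make a table with one row per contact, giving bee, hair, concentration and count. Do not average the hairs within a bee.
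4. Fit `spikes ~ concentration + (1|bee) + (1|bee:hair)`, with concentration as a factor and water as the reference level. The random effects account for repeated contacts on the same hair and for hairs sharing a bee.
5. Check the residuals to choose the error distribution. For example, try a negative binomial if a Poisson fit is overdispersed.
6. Compare each of your six concentrations with water, using a multiplicity correction such as Holm's.
7. Report the lowest concentration that significantly exceeds water, along with the step below it, so readers can see the resolution of your series.

Describe the result as the activation threshold of these hairs. A bee's behavioral detection limit may be different.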